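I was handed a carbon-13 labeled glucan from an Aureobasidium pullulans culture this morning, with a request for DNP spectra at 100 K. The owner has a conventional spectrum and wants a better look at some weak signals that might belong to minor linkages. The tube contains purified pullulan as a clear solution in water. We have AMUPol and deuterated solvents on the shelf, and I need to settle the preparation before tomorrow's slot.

Does a fungal glucan need grinding? Intact mycelium can show no enhancement until it is ground in the radical solution, probably because its packed wall keeps the radical away. This pullulan is dissolved, though, so there is no wall to get through, and ordinary mixing will put radical among the chains.

I will bring the sample to 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume), pipette until uniform, load the rotor and cool it. After the routine microwave on/off comparison on the anomeric peaks, I can start acquiring.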